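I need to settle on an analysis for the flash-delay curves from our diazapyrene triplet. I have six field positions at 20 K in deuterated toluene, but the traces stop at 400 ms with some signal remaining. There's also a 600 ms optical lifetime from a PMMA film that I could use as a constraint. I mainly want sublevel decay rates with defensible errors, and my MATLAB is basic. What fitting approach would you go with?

I'd fit all six traces globally to a three-level kinetic model including spin-lattice relaxation, keeping the 600 ms as a cross-check. PMMA is a different, protonated matrix, so fixing that lifetime could give small errors on biased rates. With decay this slow, even weak losses to the matrix can matter, and deuteration can reduce them, so your triplet may live longer in deuterated toluene.

- Share the three zero-field decay rates and initial populations across traces. Start with one relaxation rate obeying detailed balance, and give each trace a scale factor.
- Use the canonical orientations where possible. At high field along x, the middle level decays at kx and the outer two at the mean of ky and kz, and likewise for y and z. Intermediate or overlapping positions need orientation averaging.
- In MATLAB, propagate populations with expm and fit the relevant population differences with lsqnonlin. Weight by the noise, fit log rates, and try about 20 starting guesses.
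- Fix the baseline from a laser-off measurement, because a floating offset trades against your unfinished tail.

For errors, use 95% profile likelihood intervals: step each rate, refit everything else, and find where chi-squared rises by 3.84. Then repeat with the mean decay rate loosely constrained near 1.7 per second, and again near a slower value such as 1.2, and report any shift.

At 20 K, relaxation may mix the sublevels too quickly to separate their rates. If the profiles are flat, report effective time constants from a biexponential fit. If you can get more instrument time, prioritize extending two traces to about 4 s, with shots at least 5 s apart, then a colder series. That allows for a lifetime around 800 ms, which is only a planning guess, so adjust to the tail you measure and check that halving the repetition rate changes neither the signal per shot nor the lifetime.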